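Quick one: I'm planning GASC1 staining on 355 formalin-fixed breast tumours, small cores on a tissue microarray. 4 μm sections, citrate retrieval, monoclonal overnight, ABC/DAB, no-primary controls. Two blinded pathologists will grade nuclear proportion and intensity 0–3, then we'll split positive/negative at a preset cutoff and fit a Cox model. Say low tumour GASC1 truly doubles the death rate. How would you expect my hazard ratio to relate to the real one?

The Cox model sees the staining category, so its estimate depends on how faithfully that category represents tumour GASC1. Microarray scoring was established largely on formalin-fixed carcinomas, including breast, and relies on a small core representing the tumour and on an epitope surviving fixation. This material is a good match, though patchy expression, variable fixation and a fixed cutoff will put some tumours in the wrong group.

If those errors are unrelated to outcome, they dilute the contrast. As a rough illustration, with equal groups and 90% of each classified correctly, the observed hazards are about 1.9 and 1.1 times baseline, giving a ratio near 1.7. At 80% correct, the ratio is about 1.5. Blinded double reading reduces scoring error but cannot repair an unrepresentative core.

ABC detection also assumes little accessible endogenous biotin, and heat retrieval can expose biotin in breast tumours. That signal is mainly cytoplasmic, however, and would appear in the no-primary controls. It is unlikely to change many nuclear scores.

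Bias away from the null would need errors linked to prognosis, such as large, aggressive tumours fixing poorly and staining falsely negative. This would have to be common and strongly tied to survival to outweigh the dilution. Nothing described suggests that, and adjusting for size and diagnosis year would limit it.

The hazard ratio should therefore point the right way but probably understate the true value, at roughly 1.5–1.8 for negative versus positive tumours, or about 0.55–0.67 with the coding reversed. That assumes the antibody recognises GASC1 specifically and the cutoff is near the biologically relevant one. With, say, 100 deaths, the 95% interval would extend about 1.5-fold either way, so this particular estimate could still exceed 2 or miss significance.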